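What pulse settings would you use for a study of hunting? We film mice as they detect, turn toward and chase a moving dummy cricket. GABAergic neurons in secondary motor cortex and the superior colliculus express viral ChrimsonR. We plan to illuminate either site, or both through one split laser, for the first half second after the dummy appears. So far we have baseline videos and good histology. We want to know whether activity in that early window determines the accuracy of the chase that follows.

**Best answer:** Most people would set both sites to 40 Hz and add a taper. However, inhibition recruited through ChrimsonR can greatly outlast the opsin and GABA-A currents, and a fast train may leave cortex suppressed during the chase itself. You would then credit the early window with a later effect. A taper addresses rebound and may leave this untouched. What you need most is the lowest effective rate for each site.

1. Take 10 Hz as your first guess for cortex and 20 Hz for the colliculus, which may be only partly silenced by less. Use 635 nm pulses lasting 2 ms, with 2 mW leaving the patch cable.
2. Place an optrode in awake mice with the same expression time as your hunters. The fiber should stop 200–300 µm above the electrode tip.
3. At each site, try 5, 10, 20 and 40 Hz about 20 times apiece. Capture roughly 4 s beforehand, the 0.5 s train and several seconds of recovery.
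4. Score suppressed units as one minus the ratio of train firing to baseline firing. Also measure spikes between pulses, rebound and time back to baseline.
5. Select the slowest train that removes nearly all firing and wears off early relative to the chase. Reduce the rate for lingering suppression, and increase it for escaping spikes. Change power or pulse width if no rate satisfies both.
6. With the split laser, use the lower of the two rates and describe the other site as partly silenced. Compare this only with single-site trials at identical settings.
7. Mix in light between presentations. Hunting should be unaffected, though this alone does not rule out carryover into the chase.

The starting rates have a narrow evidence base and may fail with weaker expression or light through the skull, so trust your own recovery measurements. Remember too that collicular GABAergic neurons can inhibit distant targets.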